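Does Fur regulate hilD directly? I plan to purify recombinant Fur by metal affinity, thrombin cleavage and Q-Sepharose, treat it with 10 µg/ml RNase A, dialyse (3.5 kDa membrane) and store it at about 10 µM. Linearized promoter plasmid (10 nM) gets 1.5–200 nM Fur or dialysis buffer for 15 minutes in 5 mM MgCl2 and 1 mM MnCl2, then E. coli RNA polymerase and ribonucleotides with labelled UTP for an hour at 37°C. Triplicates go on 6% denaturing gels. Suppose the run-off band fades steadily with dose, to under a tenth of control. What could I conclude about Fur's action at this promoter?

A fading run-off band could mean that less RNA is made or that less survives, so I need to follow the RNase A. I add it after the last column, and at about 13.7 kDa it stays inside a 3.5 kDa membrane. My Fur stock therefore still contains roughly 10 µg/ml of a very stable nuclease, while my dialysis buffer control contains essentially none.

Is that enough to matter? Reaching 200 nM Fur from 10 µM is a fiftyfold dilution, giving roughly 0.2 µg/ml RNase A, or 15 nM. Even my lowest dose carries about 1.5 ng/ml. A single cut removes a transcript from the full-length band, the enzyme has an hour at 37°C, and these magnesium and manganese concentrations won't stop it. I would expect substantial loss at low doses and near-complete destruction at the top. Because the nuclease rises in step with Fur, it would produce a convincing dose response, and the fragments might run off the gel without leaving a smear.

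I therefore couldn't conclude that Fur represses this promoter, or acts on it at all. RNase carryover is the likeliest explanation, and it could hide real repression or even activation. I would remake Fur without RNase A, or move that treatment ahead of the columns, then confirm that finished labelled RNA survives an hour with the highest Fur dose. I would repeat the titration with a Fur-independent promoter in the same tube and a template with a mutated Fur site. Only a promoter-specific, site-dependent change would support direct regulation.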